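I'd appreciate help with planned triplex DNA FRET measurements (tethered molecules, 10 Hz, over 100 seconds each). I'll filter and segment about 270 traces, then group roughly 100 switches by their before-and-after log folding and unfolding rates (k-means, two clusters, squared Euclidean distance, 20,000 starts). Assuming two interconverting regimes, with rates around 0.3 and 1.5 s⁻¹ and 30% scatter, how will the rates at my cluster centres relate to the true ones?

I start with what k-means was built for, which is compact, roughly spherical groups of similar spread and size. Its centres get pushed apart when groups overlap, because each tail is assigned to the wrong side. Do these switches have the right shape? Taking logarithms turns 30% scatter into a spread of about 0.3 in either regime, while the fivefold rate difference becomes 1.6. If folding and unfolding both change, slow-to-fast and fast-to-slow switches differ in all four coordinates, putting the centres about 3.2 apart, or more than ten standard deviations. The scatter would need to be roughly three times larger before misassignment mattered. Interconversion should also give about fifty switches in each direction, and 20,000 starts makes a poor local minimum negligible.

Next I wonder about averaging logarithms. Converting a centre back gives a geometric mean, which at this scatter lies only about 4% below the arithmetic mean. That is comparable to the sampling error of roughly 4% for fifty points, so it changes little.

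I also need the input rates to be sound, since clustering inherits their errors. Mean dwells are about 3.3 and 0.67 seconds, or 33 and 7 frames. If events shorter than half a frame to one frame disappear, I lose roughly 7 to 14% of fast dwells and 1 to 3% of slow ones. That could lower the fast rates by roughly 10 to 20%, which is small beside a fivefold separation. Smoothing over several frames would cost more, so I would keep the filter light and pass simulated traces through it if finer accuracy matters.

I therefore expect the centres to lie close to the true rates, with one cluster running from about 0.3 to 1.5 s⁻¹ and the other showing the reverse. The fast rates may read slightly low because of time resolution, but the clustering itself should add no appreciable bias.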